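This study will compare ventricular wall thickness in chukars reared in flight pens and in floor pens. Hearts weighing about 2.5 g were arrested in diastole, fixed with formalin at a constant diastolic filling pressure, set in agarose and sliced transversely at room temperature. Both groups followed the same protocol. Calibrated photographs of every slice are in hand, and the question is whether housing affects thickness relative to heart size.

Measuring every heart at the same anatomical level matters most. We will use the last two consecutive slices toward the apex that retain the muscular right atrioventricular valve, after confirming that the cuts are square to the long axis.

Physiological filling becomes a hazard when ventricles are loaded with cryo-embedding medium and then frozen. Under those conditions even one stroke volume can rupture the right wall, probably because the medium expands against stiffening tissue, and the fill is cut to half a stroke volume. These hearts were fixed under pressure and sliced without ever being frozen. That cause is absent, so the standard preparation stands and we will analyse the photographs as usual.

An observer unaware of housing will average ten readings along each free wall in each slice. Each mean will be divided by 2 × √(A/π), where A is total slice area, and the two slices will be averaged to give one value per wall per bird. We will report housing differences with confidence intervals, allowing for birds that shared a pen.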